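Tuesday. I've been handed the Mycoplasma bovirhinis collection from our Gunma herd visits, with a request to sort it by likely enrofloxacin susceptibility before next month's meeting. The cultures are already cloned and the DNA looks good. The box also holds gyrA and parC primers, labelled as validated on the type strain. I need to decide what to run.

Validation on the type strain doesn't cover parC′, the divergent homolog that most Japanese isolates carry. If Ser80 has changed only there, as often happens, I'll get beautiful wild-type parC traces and misfile the isolate.

So I need three separate PCRs per culture: gyrA, parC and parC′, the last designed from field genomes. After sequencing, anything altered at GyrA Ser83 plus Ser80 in either copy (E. coli numbering) joins my low-susceptibility list. I'll predict higher susceptibility only with every ParC copy unchanged. Causation is unproven for parC′, so I'll check several isolates on enrofloxacin dilution plates.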